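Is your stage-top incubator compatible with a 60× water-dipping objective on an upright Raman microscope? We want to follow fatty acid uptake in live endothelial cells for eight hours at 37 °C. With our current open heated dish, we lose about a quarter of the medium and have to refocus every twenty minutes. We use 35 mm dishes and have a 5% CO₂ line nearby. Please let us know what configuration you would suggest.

Compatibility with a particular incubator can't be confirmed without your microscope, stage and objective models. You need a chamber designed for upright microscopes, with an objective opening and a flexible seal, because standard lids for inverted systems won't admit a dipping lens.

I'd suggest that chamber with a 35 mm dish insert, a heated lid, an objective heater and humidified 5% CO₂ at the lowest recommended flow. The seal and humidity limit evaporation, while the heater stops the objective cooling the cells and reduces focus drift. If your line is premixed with air, you need only a regulator, flow meter and heated humidifier.

Use about 3 mL of phenol red free medium, equilibrate for an hour with the objective immersed, and check the temperature beside the cells. Some drift may remain over eight hours, so use software autofocus or a short z-stack at each time point. Avoid an oil overlay, which coats the lens and absorbs fatty acids.

If clearance is too tight, use a microscope enclosure, or slowly perfuse your present dish with warmed, gassed medium. Before ordering, have the barrel diameter, working distance and stage clearance checked against the chamber drawing, and request an eight-hour trial, weighing the dish before and after.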